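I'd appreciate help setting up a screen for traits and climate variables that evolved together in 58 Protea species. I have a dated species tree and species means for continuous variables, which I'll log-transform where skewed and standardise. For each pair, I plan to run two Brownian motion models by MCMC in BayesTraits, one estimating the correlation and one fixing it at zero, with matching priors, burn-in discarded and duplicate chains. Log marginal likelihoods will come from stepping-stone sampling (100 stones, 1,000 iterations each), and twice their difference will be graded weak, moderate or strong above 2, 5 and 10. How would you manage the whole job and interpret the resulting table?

I'll start by comparing the numerical error with the signal. Each model has only about five parameters: two root values, two rates and, where free, a correlation. That is a smooth, small problem, and 100 stones of 1,000 iterations give it 100,000 steps. Even if each stone yields only 50 to 100 effectively independent samples, I'd roughly expect errors of a few tenths in each log marginal likelihood, and about one unit or less in twice their difference.

For the signal, twice the log likelihood gain is about −58 ln(1 − r²), from which a broad prior on the correlation subtracts roughly four. Correlations of 0.3, 0.4 and 0.5 then score about 2, 6 and 13. Sampling error could nudge a borderline pair across a grade, but creating or erasing strong support would take an error several times larger than I expect. The stone settings look adequate, and the duplicate chains will show their precision directly.

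Then I think about the number of tests. Twenty variables, for example, would give 190 pairs. Roughly 2% of truly uncorrelated pairs would score above 2, and about 0.3% above 5, so a few weak entries are expected by chance, while strong ones would rarely be accidental.

I'd go ahead as planned and script it from one manifest, checking species names against the tree and giving each pair, model and replicate its own input and output files. That example needs 760 runs, which at a rough minute or so each is an overnight job or less in parallel. I'd pilot a few pairs, confirm that the priors cover the rates on this tree's timescale, and rerun at greater length any duplicates differing by more than about one log unit. I'd tabulate the correlation, its interval, both replicate scores and the grade, always subtracting the zero-correlation model from the free one. I'd read strong and moderate entries as evidence of correlated evolution under Brownian motion, weak ones as leads, and scores below 2 as lacking support. Related climate variables should be interpreted together, without assigning causation to any one.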